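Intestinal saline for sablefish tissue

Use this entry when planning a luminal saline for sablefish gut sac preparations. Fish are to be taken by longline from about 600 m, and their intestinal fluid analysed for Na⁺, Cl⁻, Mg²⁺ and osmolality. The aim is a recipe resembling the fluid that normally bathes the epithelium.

1. Sample some fish on landing, but keep others alive. In blackbelly rosefish reeled from 400 m, anterior fluid has over threefold the Na⁺, roughly 50% higher osmolality and less Mg²⁺ than after recovery. Seawater entry is suspected but not demonstrated. Whether longlined sablefish respond similarly needs checking.

2. Hold the live fish at habitat temperature, changing water daily. Sample across several weeks, because you need a plateau to estimate resting composition.

3. Place recovered, equally fasted fish in seawater with a non-absorbed tracer, which reveals seawater intake. Sample half at rest and half directly after a tow reproducing the haul's duration and warming.

4. Compare the groups. More tracer and Na⁺ with less Mg²⁺ after towing means landing samples should be treated as altered by capture. No change leaves feeding, pressure and decompression open, so record both deck and recovered compositions without designating a wild baseline.

5. Mix the saline to the plateau values and label it "resting", since its match to fish feeding at depth is unknown.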